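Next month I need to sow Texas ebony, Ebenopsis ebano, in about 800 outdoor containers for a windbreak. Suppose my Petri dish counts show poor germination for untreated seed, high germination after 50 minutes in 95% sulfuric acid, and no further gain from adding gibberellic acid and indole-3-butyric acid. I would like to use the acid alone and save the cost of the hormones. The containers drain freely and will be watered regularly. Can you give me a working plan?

Go ahead with acid alone. Dish results can mislead with seed enclosed in a stony endocarp, where components that look useless indoors can be part of the best treatment in watered soil. Your seed, though, is Ebenopsis ebano. For this hard-coated legume, dishes give the right answer, and 50 minutes of acid is all it needs in either setting.

1. Clean the seed of pod fragments and discard any that is broken or bored by insects. Make sure it is dry, because concentrated sulfuric acid heats strongly on contact with water.
2. Set up an acid-resistant vessel in a well-ventilated work area with an eyewash close by. Wear suitable gloves, an apron, goggles and a face shield. Have an agricultural lime bath and rinse water ready before you begin.
3. Coat the seed with the 95% sulfuric acid and leave it for 50 minutes. Work in batches small enough that you can take each one out on time.
4. Drain off the excess acid and transfer the seed gradually to the lime bath to neutralize what remains. Expect some fizzing. Collect the spent acid for disposal under your site's rules.
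5. Wash the seed thoroughly in clean water and spread it out to dry.
6. Sow one seed per draining container, label each batch with its sowing date, and set the containers in their outdoor position.
7. Water on your regular schedule and record emergence as you would for any crop, so that you know how many plants will be available for the windbreak.

The hormone soak and powder would add expense and handling to a treatment that already does the job for this species. Leave both off the supply order, scarify the whole lot for 50 minutes and sow all 800 containers as planned.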